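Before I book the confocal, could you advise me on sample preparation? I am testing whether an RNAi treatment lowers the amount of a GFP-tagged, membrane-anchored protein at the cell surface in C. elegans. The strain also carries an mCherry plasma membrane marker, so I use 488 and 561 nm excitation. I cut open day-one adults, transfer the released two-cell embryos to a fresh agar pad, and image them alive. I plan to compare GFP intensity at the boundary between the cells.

Keep imaging them alive. Preparation needs rethinking when you look at or through the adult intestine, where autofluorescent granules can swamp a reporter at both of your wavelengths. In that setting, briefly fixing worms in 95°C water clears the granule signal and generally preserves membrane-anchored tags. Your samples are isolated two-cell embryos, which have not yet formed a gut, and the mother's intestine stays behind when you transfer them. There is therefore no gut fluorescence to remove.

Mount control and RNAi embryos in the same buffer with similar compression, and image them at the same point in the cell cycle. Hold laser power, gain and exposure constant, and avoid saturation.

Use the mCherry channel to trace the boundary between the two cells, then measure mean GFP intensity along that trace. Subtract the value from the equivalent region of untagged embryos to account for ordinary background. Collect embryos from several mothers on independent RNAi plates, score them blind to treatment, and compare the groups with plates as your biological replicates.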